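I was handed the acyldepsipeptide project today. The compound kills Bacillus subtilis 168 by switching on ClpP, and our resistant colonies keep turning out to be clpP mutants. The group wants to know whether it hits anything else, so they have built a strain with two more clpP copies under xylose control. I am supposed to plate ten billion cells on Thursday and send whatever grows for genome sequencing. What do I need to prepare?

I should budget for the parent's resistance frequency and pilot both strains at 10⁷ to 10⁸ cells per plate. Multiplying three mutation frequencies assumes that every copy must fail. But ClpP is an oligomer, and an ordinary missense subunit that assembles badly can trap good subunits in dead complexes, so one mutation may suffice.

I also need ClpP immunoblots of both strains, with and without xylose, each with and without drug. If exposure makes the native copy swamp the others, its mutants should be highly resistant and added-copy mutants only moderately so. The evidence is thin, so I will sequence each copy before ordering genomes.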